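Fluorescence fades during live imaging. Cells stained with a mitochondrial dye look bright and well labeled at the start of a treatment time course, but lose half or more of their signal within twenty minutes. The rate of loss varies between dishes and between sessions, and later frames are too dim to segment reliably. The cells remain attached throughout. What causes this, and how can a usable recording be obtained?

Photobleaching is likeliest, often with light damage that depolarizes mitochondria and releases dye. Dye can also leak out after washing, or the treatment itself may lower membrane potential.

To separate these, record an untreated dish, then move to an unexposed field. If that field is bright, cut the light: lower the power, bin 2 × 2, image every minute or two, and focus in transmitted light. If it is also dim, suspect leakage and keep dye in all solutions, for example 20 nM TMRM after 30 minutes of equilibration. Standardize loading, temperature and the delay before imaging to reduce variability.

Fading only in treated dishes suggests real depolarization. To segment through that, use mitochondrially targeted GFP, or try 100 nM MitoTracker Green, which depends less on potential.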